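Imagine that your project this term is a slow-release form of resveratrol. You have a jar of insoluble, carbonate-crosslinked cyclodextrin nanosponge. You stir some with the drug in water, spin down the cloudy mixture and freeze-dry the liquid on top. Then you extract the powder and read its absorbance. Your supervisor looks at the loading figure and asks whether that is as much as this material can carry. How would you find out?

Try absolute ethanol. Yes, water pushes guests into cavities, but your resveratrol hardly dissolved, and you threw away whatever sponge settled. Getting the drug into solution seems to matter more than that push, and switching can raise loading around tenfold.

First make sure your polymer neither dissolves nor turns sticky in ethanol. Dissolve the drug completely at 10 mg/mL, add sponge at 5 mg/mL, and stir in darkness for 48 hours. Filter, dry the solid and assay it. The evidence is narrow, so run water and 50% ethanol too, collecting the solid every time.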